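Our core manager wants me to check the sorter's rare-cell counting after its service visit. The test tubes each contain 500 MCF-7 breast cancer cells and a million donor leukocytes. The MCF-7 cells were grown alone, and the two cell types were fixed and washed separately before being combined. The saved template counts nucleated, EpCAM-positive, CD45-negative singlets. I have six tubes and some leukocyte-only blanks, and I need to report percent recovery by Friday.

Is there any reason to distrust the CD45-negative gate here? It loses tumor cells when they carry CD45, as some do in patient blood or after hours of exposure to vesicles from living leukocytes. These MCF-7 cells grew alone, and both populations were fixed and washed before they met. They had no opportunity for that uptake, so the saved template is appropriate and I need no extra antibodies.

I'll stain as usual, check compensation, and confirm the EpCAM boundary with a fluorescence-minus-one control and a fully stained blank. Then I'll acquire each tube completely and count nucleated, EpCAM-positive, CD45-negative singlets. The blanks go through identical gates to give the background.

Percent recovery is 100 × (tube count − mean blank count) / 500. I'll report the mean and spread across the six tubes. If recovery is poor, I'll look at washing losses, clumping, the trigger threshold and the event rate. The report will describe this as an instrument check on a fixed mixture, since it does not measure recovery from patients.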